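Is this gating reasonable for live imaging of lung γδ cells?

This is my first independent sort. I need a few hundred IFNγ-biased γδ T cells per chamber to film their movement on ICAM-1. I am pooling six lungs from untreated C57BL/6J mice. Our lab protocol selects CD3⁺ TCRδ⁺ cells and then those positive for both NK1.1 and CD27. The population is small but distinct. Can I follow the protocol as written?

Yes, you can. An NK1.1 requirement causes trouble in FVB/n mice, where the marker shifts toward CD27⁻, IL-17-biased cells, including the large lung Vγ6⁺ population. People using that strain should rely on CD27 and drop the requirement, and untested backgrounds need a pilot. You have C57BL/6J lungs, where NK1.1 is higher on the CD27⁺, IFNγ-biased cells you are after.

The standard procedure is as follows.

1. Digest the lungs, lyse the red cells, and pass the pooled material through a strainer. Each lung gives around 5,000 sorted γδ cells in total. Your subset will be a small part of that, so prepare chambers conservatively.
2. Apply Fc block, then label with a dead-cell dye and antibodies against CD45, CD3, TCRδ, CD27 and NK1.1. Include PD-1 if a channel is free.
3. Run your compensation controls, followed by one tube lacking only CD27 and another lacking only NK1.1. Use those two to position the quadrants.
4. Work down through lymphocytes, singlets, live CD45⁺ cells and CD3⁺ TCRδ⁺ cells.
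5. Sort the CD27⁺ NK1.1⁺ quadrant into complete medium, using gentle pressure to protect the cells. Save CD27⁻ cells too if you would like an IL-17-biased population to film alongside them.
6. Look back at the collected events. Very bright CD3 with high PD-1 suggests Vγ6⁺ cells, and these should be rare.
7. On your first run, confirm function by stimulating spare collected and rejected cells for three hours with PMA, ionomycin and brefeldin A. Fix, permeabilize and stain them for IFNγ and IL-17A.
8. Let the unstimulated cells recover in warm medium before loading the chambers.

As with any surface sort, you get an enriched population, so do not assume that every cell you film makes IFNγ. Your lab's gates suit these animals and need no changes.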